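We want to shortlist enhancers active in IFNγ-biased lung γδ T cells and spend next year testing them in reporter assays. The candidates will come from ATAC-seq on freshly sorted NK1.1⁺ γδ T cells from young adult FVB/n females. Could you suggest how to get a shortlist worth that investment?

Fix the input first, or your peaks will probably describe IL-17-biased cells. In FVB/n lung, NK1.1 preferentially stains that CD27⁻ population, despite favoring CD27⁺, IFNγ-biased cells in C57BL/6J.

Before making libraries, stimulate a separate sample and stain CD27, NK1.1, IFNγ and IL-17A together. Require your marker to enrich IFNγ producers and deplete IL-17A producers relative to unselected γδ T cells. How cleanly or completely CD27 captures producers in this strain remains unsettled. If it succeeds where NK1.1 fails, build the libraries from CD27⁺ cells collected irrespective of NK1.1.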